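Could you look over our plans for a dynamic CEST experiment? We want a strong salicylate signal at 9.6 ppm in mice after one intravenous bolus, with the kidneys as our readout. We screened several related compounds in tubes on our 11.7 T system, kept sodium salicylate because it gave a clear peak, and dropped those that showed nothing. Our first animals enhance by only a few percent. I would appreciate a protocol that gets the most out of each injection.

The most useful change is to add aspirin DL-lysine to your candidates, even though it would fail your tube screen. Aspirin has no exchangeable phenolic proton, but blood and liver esterases uncover one within minutes. With activation that quick, delivery can apparently decide the signal, and tubes tell you nothing about delivery. Expect a faster rise and very roughly three times the kidney contrast of equimolar sodium salicylate.

I would proceed this way.

1. Assign mice to each compound at equal molar doses. Dissolve the aspirin DL-lysine in sterile water immediately before use at 300 mM, about 98 mg/mL.
2. Confirm tolerability with your veterinarian, because 100 µL delivers a high aspirin dose of around 240 mg/kg.
3. Record a B0 map, unsaturated M0 images and baselines at ±9.6 ppm. Saturate at 6 µT for 3 seconds, with a repetition time of 10 seconds.
4. Give 100 µL intravenously, then alternate the offsets for 60–70 minutes. Both agents peak at 30–40 minutes, and both look weak in the first few.
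5. Convert each saturated image, Mz, using ST = 1 − Mz(+9.6 ppm)/M0, and subtract the average preinjection ST.
6. Reduce motion fluctuations with a moving average of about 20 images. Narrow it if your pilot curves show a distorted rise.
7. Compare the kidney curves, making sure that muscle remains close to baseline.

The evidence for the size of the gain is thin and comes from healthy mouse kidneys, so let your own curves settle the choice. Aspirin's weaker albumin binding is a possible but untested explanation. If you need a mechanism, add T1 correction and a lysine-only group. Tissue mass spectrometry can also check for 2,5-dihydroxybenzoate, a minor metabolite whose 8.5 ppm signal overlaps yours slightly.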